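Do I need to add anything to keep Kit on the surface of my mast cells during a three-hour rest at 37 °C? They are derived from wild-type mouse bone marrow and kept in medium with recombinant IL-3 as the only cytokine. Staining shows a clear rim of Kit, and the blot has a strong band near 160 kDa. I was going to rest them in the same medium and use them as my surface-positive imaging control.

Your plan is fine, and you need no inhibitor.

Retention becomes difficult with constitutively active Kit, which is endocytosed continually. Blocking clathrin alone can divert that receptor into a raft route and deplete it within about three hours. In that case, people combine 50 µM Pitstop 2 with 1 µg/mL filipin. Results vary between laboratories, so anyone using that combination should check both surface staining and preservation of mature Kit.

Your cells have wild-type Kit, and you are not supplying its ligand, stem cell factor. IL-3 acts through a different receptor. Unstimulated wild-type Kit already stays at the plasma membrane, so there is no activation-driven uptake to block. The rim and the mature band mean just what you think they do, and the drugs would only add stress.

Rest the cells in their usual medium, fix them in 4% paraformaldehyde for 20 minutes, and stain as before. Include your normal background control and use the same microscope settings for the samples you compare.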